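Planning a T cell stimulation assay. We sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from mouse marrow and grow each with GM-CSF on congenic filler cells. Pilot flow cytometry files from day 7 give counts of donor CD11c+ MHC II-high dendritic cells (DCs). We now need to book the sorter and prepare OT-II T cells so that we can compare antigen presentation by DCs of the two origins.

In GM-CSF cultures, the starting progenitor determines when DCs appear. MDP-derived DCs peak by about day 7, but GMP-derived DCs peak after the second week, so the pilot cannot predict your GMP supply.

1. Plan 21 days for GMPs, replacing half the GM-CSF medium every three to four days. Extending the pilot to day 9 would still miss the peak.
2. Count replicate wells on days 7, 14, 17 and 21, because this timing comes from one laboratory. Yield equals live cells × donor fraction × DC fraction among donor cells.
3. Book the sorter and T cells for the day of highest GMP yield, provisionally days 16–21. Seed MDPs seven days before that date so both are ready together.
4. Sort live, donor-marked, CD11c+ MHC II-high cells and plate equal numbers, so that abundance is not mistaken for potency. Expect the GMP-derived DCs to be mostly CD32b-positive.
5. Include MDP cultures started alongside the GMPs. Comparing only the two peaks confounds origin with culture age, and by day 21 the two lineages have nearly the same transcriptome.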